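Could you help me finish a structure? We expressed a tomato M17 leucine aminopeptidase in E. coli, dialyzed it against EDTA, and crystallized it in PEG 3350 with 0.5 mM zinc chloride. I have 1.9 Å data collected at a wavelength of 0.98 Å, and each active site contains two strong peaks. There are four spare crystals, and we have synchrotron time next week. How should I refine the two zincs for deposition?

The usual approach is to build the metal you added and accept it if it refines well and has an anomalous peak. Unfortunately, manganese passes both checks, and manganese from E. coli can stay in both sites through EDTA treatment and zinc addition. Zinc built in its place just settles near 0.8 occupancy or takes a higher B-factor. How often this happens is unknown, so test your own crystals before final refinement.

1. Back-soak a spare crystal in zinc-free solution if you can, since mother liquor also fluoresces. Record an X-ray fluorescence spectrum, looking for manganese at 5.90 keV and zinc at 8.64 keV.

2. Give priority to collecting two datasets from that same crystal, at 0.98 and 1.305 Å, on either side of the 1.283 Å zinc edge. Keep Friedel mates separate.

3. Calculate both anomalous difference maps with your refined phases and one resolution cutoff.

4. At each site, divide the long-wavelength peak height by the short-wavelength height. Expect about 0.2 for zinc and 1.6 for manganese, while a value in between may mean a mixture. Use any visible sulfur peaks to calibrate for differing noise.

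5. If a peak grows, let fluorescence name the element, because iron, cobalt, nickel, and copper peaks also grow. Bracket further edges if necessary, such as manganese's at 1.896 Å.

6. Refine the supported element with its own scattering factors and distances, about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Check for flat residual density and B-factors close to those of the ligands. Refine occupancies separately if either site looks depleted.

Should the beamtime fall through, compare metal and sulfur peaks in your present data, request elemental analysis of the protein, and call the assignment provisional. In either case, the result does not establish which metal the enzyme uses in the plant.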